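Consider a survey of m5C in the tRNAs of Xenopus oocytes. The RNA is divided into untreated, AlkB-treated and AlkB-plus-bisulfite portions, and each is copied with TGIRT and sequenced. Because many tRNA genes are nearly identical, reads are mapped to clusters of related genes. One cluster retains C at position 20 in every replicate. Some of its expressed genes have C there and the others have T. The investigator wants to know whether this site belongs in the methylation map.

The T genes can produce this signal themselves. A modified U20, probably acp3U, survives AlkB and often reads as C after TGIRT. Retention is approximately f·m + (1−f)·e, where f is the C-encoding transcript share, m their conversion-resistant fraction, and e the U-to-C miscall rate. Dividing by f therefore magnifies any artefact. Assign reads to genes using differences outside position 20, and measure f and e in the AlkB-only library. Call m5C only if retention persists in C-gene reads or clearly exceeds (1−f)·e. Otherwise, report probable misincorporation at a modified uridine.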